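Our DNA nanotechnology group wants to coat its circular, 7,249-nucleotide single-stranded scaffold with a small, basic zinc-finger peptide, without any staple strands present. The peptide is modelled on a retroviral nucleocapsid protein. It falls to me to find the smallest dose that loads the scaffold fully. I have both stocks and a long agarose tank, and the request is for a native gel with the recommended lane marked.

What would a loaded scaffold look like? Bare scaffold is a floppy coil, and a peptide that bridges its segments could make it small enough to travel faster. Mature NCp7 behaves this way. If I simply add peptide until the DNA stays in the well, I may pass full loading and recommend a dose that fuses particles together.

My first reactions will contain only 1 ng/µL scaffold, roughly 3 µM nucleotides, since crowding favours fusion at any given ratio. They will sit for half an hour at 37 °C in pH 7.4 buffer with 1 mM magnesium and 100 mM NaCl. Dropping either salt or using broken circles would invite aggregation.

I will cover zero to 1 µM peptide and measure movement in both directions. A faster band means compaction, a slower one suggests coating, and a smear suggests aggregates. If the band accelerates, I will mark the lowest dose giving maximal mobility.

NCp7 peaks near one protein per 8–10 nucleotides, but evidence beyond that family is thin. I will check my assignment by diluting both components together and by light scattering.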